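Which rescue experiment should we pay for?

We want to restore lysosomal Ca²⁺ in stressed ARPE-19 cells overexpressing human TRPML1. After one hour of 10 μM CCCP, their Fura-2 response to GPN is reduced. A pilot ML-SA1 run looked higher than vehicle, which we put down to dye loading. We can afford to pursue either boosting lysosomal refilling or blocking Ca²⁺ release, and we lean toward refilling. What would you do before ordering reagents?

Best answer: Take that pilot seriously, because it favors testing release first. Sustained oxidant activation of TRPML1 can drain some Ca²⁺ while increasing the agonist peak. Release is roughly proportional to channel number × open probability × driving force, and the gain in opening can exceed the loss in driving force even with overexpression. Poor refilling alone should lower both responses.

1. Repeat the measurement on separate sister coverslips for each probe, in Ca²⁺-free solution containing 1 mM EGTA. Titrate ML-SA1 below saturation. A maximal dose or an almost empty store can hide enhancement.
2. Subtract baseline, then divide the CCCP peak by the vehicle peak for each probe.
3. Interpret the pair. GPN under one with ML-SA1 over one suggests sensitization and continuing leak. Two low ratios suggest depletion without ruling out sensitization. A drop in ML-SA1 alone suggests fewer or inhibited channels.
4. Patch whole endolysosomes, so that the pipette sets the luminal contents. Your overexpressing line should show increased basal current. At endogenous expression, look for increased agonist-evoked current.
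5. Test the role of oxidants with 5 mM N-acetylcysteine and, separately, zebrafish TRPML1.1, which retains agonist responses but is oxidant-insensitive. Each should remove most of the basal current increase. These controls are established for currents, so verify them before relying on them in Fura-2 imaging.
6. Check lysosomal pH and acute CCCP addition before blaming protonophore action. This dose is not expected to open TRPML1 directly or visibly alter LysoTracker staining, though that dye can miss modest shifts.

If the opposite changes hold and the currents agree, spend the money on blocking TRPML1 during stress and see whether the GPN response recovers. Oxidant-activated channels may need more inhibitor than usual, such as 50 μM ML-SI3. Describe leak-driven depletion as inferred, since you have not measured luminal Ca²⁺ and GPN can also mobilize ER Ca²⁺.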